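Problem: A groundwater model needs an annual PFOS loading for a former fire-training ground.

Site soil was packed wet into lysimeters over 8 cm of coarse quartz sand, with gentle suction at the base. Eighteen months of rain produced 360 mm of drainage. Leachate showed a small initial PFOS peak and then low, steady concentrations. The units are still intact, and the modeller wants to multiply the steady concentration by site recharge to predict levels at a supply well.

Response: First establish how much PFOS stopped in the sand. Quartz sorbs little, but once it drains, its air-water interfaces can retard PFOS as strongly as soil does. A clean bed stores what the soil releases, so the proposed loading could badly understate the risk to the well.

1. Estimate the bed's operating water content θ from its retention curve, the flow rate and the applied suction.
2. Calculate interfacial area per volume as A = (ρg/γ)∫h dθ, integrating suction head h from θ to saturation. Here ρ is water density, g is gravity and γ is surface tension. Coarse sand near 19% saturation gives about 43 cm⁻¹.
3. Calculate the drainage needed for breakthrough as D = L(θ + KA), where L is bed thickness. Below about 1 mg/L, start with an interfacial partition coefficient K of 0.15 cm. If θ is 0.07, each centimetre requires about 65 mm, and this bed requires 520 mm.
4. Compare D with total drainage. It should be below roughly a tenth, or 36 mm, yet it exceeds everything collected. The parameters have thin support, so also try K from 0.03 to 0.6 cm. Even the lowest gives about 110 mm.
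5. Check the delay on a matching clean bed with PFOS and a conservative tracer at realistic unsaturated flow. A saturated or high-volume rinse can pass misleadingly.
6. Extract the used sand with its pore water, and balance soil, sand and leachate. Add the sand and leachate masses, then divide by area and elapsed time. Give the modeller this average loading for the monitored period.
7. For further runs, use minimal coarse gravel or rest the soil on fine stainless mesh over a perforated plate. The mesh design is unproven and needs the same tracer check. If the sand must stay, model its retention and run longer.

Do not treat the initial peak as the main breakthrough. Packing under saturation can let a little PFOS escape early, so avoid it when rebuilding.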